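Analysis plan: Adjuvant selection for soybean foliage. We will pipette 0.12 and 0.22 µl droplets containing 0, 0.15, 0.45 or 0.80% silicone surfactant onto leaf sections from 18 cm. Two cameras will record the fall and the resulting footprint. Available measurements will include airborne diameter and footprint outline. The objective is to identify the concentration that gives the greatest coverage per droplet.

Primary outcome. Concentrations will be ranked within each volume by overhead wetted area, A, at a single time after settling. We will report the increment between successive concentrations to reveal diminishing returns.

Rationale. The conventional spreading factor divides by airborne diameter, D₀. Entrained bubbles can inflate D₀, particularly at higher concentrations, making that factor decrease even when area increases. Replication would not remove this bias.

Normalisation. Dimensionless results will use √(4A/π)/Dₗ, with Dₗ = (6V/π)^(1/3). Our two volumes give 0.612 and 0.749 mm.

Quality control. Because support for the bubble effect is qualitative, we will inspect every airborne image. Droplets exceeding Dₗ by more than the surfactant-free scatter will be flagged, and their air fraction estimated as 1 − (Dₗ/D₀)³. Enlargement without visible bubbles will prompt batch weighing. Diameter, bubble frequency, area and spreading factor will each be plotted against concentration.

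Sensitivity and scope. We will repeat the ranking on bubble-free droplets, since bursting can enlarge footprints. Conclusions will not extend to nozzle application, retention or efficacy.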